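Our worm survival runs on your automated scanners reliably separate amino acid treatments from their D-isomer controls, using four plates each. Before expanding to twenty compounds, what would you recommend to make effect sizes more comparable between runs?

I'd put the same reference treatments in every run and express each effect against controls from that run. Your assay already works, so the aim is to measure and absorb the remaining drift.

1. Include an unsupplemented control and one established L and D pair every time. The pair tracks assay sensitivity, while the unsupplemented plates reveal any D isomer that is itself active.
2. Keep each compound and its control on the same scanners, with positions randomized. Log temperature at plate level, since even a degree noticeably shifts lifespan.
3. Keep four plates per condition and test five to seven compounds per run, reshuffling the groupings until each has three independent runs. If capacity is tight, two plates in each of three runs beat six in one.
4. Fix the age at loading, worms per plate, bacterial preparation, plate drying and any FUdR dose. Match the pH of supplement stocks and reserve single lots of agar and peptone.
5. Report the L to D lifespan ratio with a confidence interval. An accelerated failure time model accounting for run, scanner and plate gives this directly, without treating every worm as independent.

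Use your existing runs to set an acceptable range for the reference effect before starting. I'd use that to flag unusual runs, but avoid dividing other effects by it, which adds its noise to every estimate.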